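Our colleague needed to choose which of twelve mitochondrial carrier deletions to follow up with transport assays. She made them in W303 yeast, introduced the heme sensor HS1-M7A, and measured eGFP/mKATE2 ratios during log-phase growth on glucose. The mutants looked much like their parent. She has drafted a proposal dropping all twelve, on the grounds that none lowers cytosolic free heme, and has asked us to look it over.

Keep all twelve until they have been remeasured with HS1. M7A's familiar 20-50% occupancy comes from S288C derivatives, whose HAP1 is defective. W303 has functional Hap1 and much less free heme without being deficient, so M7A usually starts nearly empty and can miss a real loss. The tighter-binding HS1 starts around 70%. That estimate is thinly supported, so first read both sensors in the untreated parent. Calibrate each strain with heme-depleted cells and permeabilized, hemin-saturated cells, calculate occupancy as (R − R_empty)/(R_full − R_empty) from the ratio R, and shortlist mutants that lower HS1 occupancy.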